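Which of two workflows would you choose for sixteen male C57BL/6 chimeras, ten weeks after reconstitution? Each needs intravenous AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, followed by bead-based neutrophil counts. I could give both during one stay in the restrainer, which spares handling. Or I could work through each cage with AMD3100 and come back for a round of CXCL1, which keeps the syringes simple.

Besides the handling, your options differ in whether the mouse has to absorb two pharmacological jolts at once. A dose earns its reputation for safety under particular conditions, and another drug taking effect at that moment changes those conditions. Timing can therefore matter as much as amount.

One stay in the restrainer puts the CXCR4 inhibitor and the chemokine into the blood seconds apart. To save a little stress, you'd be risking animals that took ten weeks to prepare. Given simultaneously at your doses, these agents can kill rapidly, and wild-type controls aren't spared. We don't know why, and experience elsewhere is mixed, but avoiding it costs little.

Take the two rounds, and run them by a timer, since a small cage could bring you back too soon. Each mouse should get CXCL1 20 minutes after its own AMD3100. That interval has been tolerated, and I can't vouch for a shorter one. Verify it in a few chimeras first, with humane endpoints agreed and someone watching throughout after the second injection, ready to stop at distress. Give controls vehicle in matching rounds, and call the CXCL1 injection time zero. Bleed before dosing and at one, two and three hours, expecting a roughly additive 10 to 14 times baseline.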